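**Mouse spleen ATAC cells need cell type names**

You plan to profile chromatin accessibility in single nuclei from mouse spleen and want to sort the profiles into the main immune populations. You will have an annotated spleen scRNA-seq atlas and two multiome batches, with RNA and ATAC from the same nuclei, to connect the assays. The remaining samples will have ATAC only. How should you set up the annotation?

Most people would first send the peak matrix through the multiome bridge. In healthy human bone marrow, that misclassifies broad types noticeably more often than using gene activity, meaning accessibility pooled by gene. This holds for both Seurat bridge integration and partial least squares (PLS). The advantage is not established for mouse spleen or ATAC-only samples, so treat gene activity as a starting choice to check.

**Possible cause.** Individual peaks are sparse, and pooling them probably reduces noise. That explanation is unconfirmed, and peaks could simply need better tuning or a larger bridge. The steps are the same either way.

**What to do.**

1. Keep the bridge, and compute gene activity for both bridge and query with identical gene definitions and normalization. Counting fragments over the gene body plus 2 kb upstream is conventional, though not a proven optimum.
2. In Seurat, compute the bridge's ATAC reduction from this matrix, project the query into it, and transfer labels.
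3. For PLS instead, give each label a column, coded +1 for reference cells of that type and −1 otherwise. Fit on reference RNA, starting with one component per label. Apply the model to bridge RNA and rescale the scores as the Φ-Space package does, keeping them continuous. Fit a second model predicting those scores from bridge gene activity. Apply it to the query, rescale again, and take each cell's highest-scoring label.
4. Label both multiome batches from their RNA, using the atlas's names. With one as the bridge, predict the other from ATAC alone, once with each input. Hold the reference and cells fixed, then swap batches.
5. Compare each type's error rate and the mean across types. This identifies the better input without revealing the cause.

Annotate the spleens with gene activity unless peaks consistently match or beat it on the populations you need.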